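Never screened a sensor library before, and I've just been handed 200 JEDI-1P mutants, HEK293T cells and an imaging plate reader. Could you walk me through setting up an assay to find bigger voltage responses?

I'd coexpress an inward rectifier and depolarise with potassium. HEK293T cells normally rest too positive for a useful step, whereas the channel should bring them near -80 mV. JEDI-1P dims on depolarisation. Try Kir2.2, titrating its DNA against patched resting potential. The usual choice, Kir2.1, can shrink this sensor family's responses by different amounts in different mutants, distorting your ranking.

Seed about 20,000 cells per well in poly-D-lysine-coated, black, clear-bottom 96-well plates. Next day, transfect 70 ng sensor, 20 ng channel as a starting dose and 10 ng red marker per well, in triplicate. Include six parent wells, untransfected blanks and buffer-addition controls on every plate. Pilot the parent first, to check that well-to-well scatter is smaller than the improvement you want. Also patch it and a few mutants with and without the channel, checking that responses, midpoints and rankings hold.

At 48 hours, wash into 100 µL HEPES-buffered saline containing 5 mM potassium. Image with GFP settings at 1 to 2 Hz for ten seconds, gently add 100 µL saline with potassium replacing sodium to give about 75 mM final, and record for another 30 seconds. Without injectors, image the same fields before and after, with consistent timing.

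Subtract background, correct for bleaching using the buffer controls, and rank fractional dimming against the parent. Track brightness too, since dim mutants produce noisy false hits. If responses vary widely, switch to a stable channel line.

Retest the best 10 to 20 across several potassium concentrations, then sequence and patch the top few without the channel. This screen misses kinetics, and a bigger signal can reflect a shifted voltage curve.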